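A protein that resists cold detergent equally in two strains might seem equally attached to their membrane rafts. But even weak attachment survives the cold, and a difference may emerge only near 20°C, where the test is harder.

Similarly, worm lamin missing some phosphorylation sites can wash out of nuclei normally while failing to redistribute within them, possibly because washing out needs less phosphorylation. Both assays let partial function pass as full function.

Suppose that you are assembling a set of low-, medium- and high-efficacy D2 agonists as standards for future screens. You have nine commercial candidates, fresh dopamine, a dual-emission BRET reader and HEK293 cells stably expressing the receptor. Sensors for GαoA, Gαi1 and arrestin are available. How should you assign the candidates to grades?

Grading requires a signal that keeps rising with activity, and an amplified one may stop early. GαoA is the counterpart of cold detergent or lamin washout: even very weak agonists can reach dopamine's maximum and be graded high. Here you make the test harder by changing the sensor rather than the temperature.

1. Expect full-height GαoA curves, but check with aripiprazole, since experience varies between labs.
2. Assign grades from Gαi1 and arrestin maxima, testing up to 10 µM, reading at ten minutes and holding GRK2 constant.
3. Label a standard as biased only if its operational-model log(τ/KA), minus dopamine's, differs significantly between pathways.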